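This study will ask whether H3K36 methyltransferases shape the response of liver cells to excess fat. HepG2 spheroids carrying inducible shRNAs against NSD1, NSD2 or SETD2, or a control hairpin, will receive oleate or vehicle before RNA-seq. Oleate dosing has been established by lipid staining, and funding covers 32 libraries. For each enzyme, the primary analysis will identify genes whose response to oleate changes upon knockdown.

An enzyme will enter the study only once detected in our own spheroids, regardless of published phenotypes. NSD1 is expected to fail, since HepG2 expresses it at around one hundredth of the TBP level or below. Its apparent interactions with oleate would probably be hairpin artefacts or chance.

We will measure each target by RT-qPCR and immunoblot under both treatments, with an expressing line as reference. A band of the expected size that disappears on knockdown qualifies an arm. Undetectable targets will be dropped and their libraries used as additional replicates.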